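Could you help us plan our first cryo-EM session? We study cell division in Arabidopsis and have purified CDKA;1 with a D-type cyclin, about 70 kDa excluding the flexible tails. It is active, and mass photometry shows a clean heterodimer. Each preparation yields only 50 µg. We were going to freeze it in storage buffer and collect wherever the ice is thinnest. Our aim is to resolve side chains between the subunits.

Change the sample before you freeze it. Relatives of your complex can adopt almost one orientation even in excellent ice, which streaks the map. Tilting only partly repairs this, and detergent often demands more protein than you can spare.

1. Obtain the 21-residue, lysine-rich cryo-EM additive peptide that resembles cyclin B1's amino terminus.
2. Bring the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add 200 µM peptide to half, on ice.
3. Freeze both halves on plasma-cleaned holey gold grids.
4. Take at least 500 movies of each through 3D refinement, and compare angular coverage and directional resolution. Commit to a long 300 kV run only when views are broad and the density has no streaks.
5. Inspect substrate grooves for density belonging to the additive.

Experience with this peptide is narrow and may not transfer to plant proteins, so let the untreated half guide you. If it is already adequate, omit the peptide. If both are biased, consider trimming the tails, then try detergent or tilting.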